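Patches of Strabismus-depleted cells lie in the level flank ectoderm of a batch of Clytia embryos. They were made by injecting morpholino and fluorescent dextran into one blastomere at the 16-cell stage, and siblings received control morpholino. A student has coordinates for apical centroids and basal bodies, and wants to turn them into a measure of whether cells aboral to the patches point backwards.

Poorly integrated grafts or other protrusions can create aboral poles by themselves. These patches arose by injection and lie flat, so the ordinary calculation applies.

Polarity displaces the basal body orally. Subtracting the centroid therefore gives a direction, θ = atan2(Δy, Δx), with the x axis pointing orally. Count offsets below 1 µm separately as unpolarised. Because angles wrap around, average them as atan2(Σsin θ, Σcos θ) for each side of each patch. Compare with controls, using embryos as replicates. Aboral means near 180°, with controls near zero, support reversal caused by the knockdown.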